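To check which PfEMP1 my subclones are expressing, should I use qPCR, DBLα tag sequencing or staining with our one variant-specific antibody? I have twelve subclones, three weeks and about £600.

I'd use DBLα tag sequencing. It identifies the dominant var transcript without your knowing the repertoire, whereas the antibody only tells you whether a subclone has that one variant.

Harvest synchronised rings, about 10 to 18 hours after invasion, from 100 to 200 µl of packed cells at 3 to 5% parasitaemia into TRIzol. Treat the RNA with DNase and include no-RT controls, since genomic DNA amplifies the whole family. Amplify the cDNA with universal DBLα primers and Sanger sequence the products directly, which should cost roughly £60 to £120 for twelve. A clean trace suggests one dominant transcript. For mixed traces, clone the product and read 10 to 15 colonies, which you can probably afford for two or three subclones. Allow a week for RNA, a week for sequencing and a week for repeats.

qPCR is better if your parent is 3D7 or IT4 and you can borrow a validated primer panel. It is more quantitative and covers var2csa, which DBLα primers miss, but buying the panel and master mix could swallow your budget.

Either way, stain trophozoites from the same cycle with your antibody, as it cheaply confirms surface protein in any matching subclones. Two abundant transcripts usually mean a mixed population, but cultured parasites may rarely display two variants on one cell, so keep both as candidates even if your antibody stains nearly every infected cell. Freeze stocks when you harvest, because expression will drift with further culture.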